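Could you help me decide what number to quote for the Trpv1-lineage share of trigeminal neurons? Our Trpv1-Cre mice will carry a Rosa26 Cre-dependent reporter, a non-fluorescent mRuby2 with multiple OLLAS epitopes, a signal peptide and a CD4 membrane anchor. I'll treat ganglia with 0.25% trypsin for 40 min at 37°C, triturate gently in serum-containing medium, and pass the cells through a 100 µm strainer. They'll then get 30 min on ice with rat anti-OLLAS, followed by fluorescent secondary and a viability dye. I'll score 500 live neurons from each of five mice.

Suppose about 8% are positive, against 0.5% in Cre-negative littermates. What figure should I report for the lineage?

My first instinct is to subtract 0.5% from 8% and get 7.5%, but I need to ask what those littermates control for. They show how often a neuron without the reporter looks positive. They cannot show how often a neuron with the reporter looks negative, because they have no tag to lose.

That matters here because the signal peptide and CD4 anchor put the tag outside the cell, where it faces 0.25% trypsin for 40 minutes. The OLLAS sequence, SGFANELGPRLMGK, contains arginine and lysine, which trypsin cuts after. Multiple copies offer little protection, since they are all cleavable and a cut near the membrane could release the lot. Serum stops the digestion without restoring the tag, and staining on ice prevents fresh reporter from reaching the surface. The antibody cannot reach the internal pool in live cells, and this mRuby2 supplies no backup fluorescence.

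How large might the loss be? Trpv1-Cre marks neurons that expressed the gene during development as well as those that still do, so I would expect a broad nociceptor population, very roughly a third to over half of the ganglion. Getting 8% would fit with most labelled neurons being missed. Agreement among five mice would not help, since all receive the same digestion.

Dissociation could also favour some neuron types, but a 100 µm strainer passes essentially all mouse somata, and losing fragile large neurons would tend to enrich this mostly small-celled lineage. That is unlikely to explain such a low figure.

I would report neither 8% nor 7.5% as the lineage share. It is probably a severalfold underestimate, and these data cannot supply a correction. I would stain fixed, undigested ganglion sections for OLLAS and a pan-neuronal marker, count neurons with visible nuclei, and quote that fraction. If live staining is needed, I would allow overnight recovery in culture and validate it against the sections.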